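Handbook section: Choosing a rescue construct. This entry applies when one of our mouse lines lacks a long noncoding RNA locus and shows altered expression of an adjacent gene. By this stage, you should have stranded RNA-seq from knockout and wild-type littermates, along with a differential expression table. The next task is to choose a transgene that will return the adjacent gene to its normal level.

1. Before ordering anything, plot uniquely mapped coverage by strand through both flanking genes, in both genotypes, using tissue where the locus is active. Gene tables hide intergenic transcription.
2. Flag transcripts, including unannotated ones, whose promoters survive but whose ends were deleted. They can extend into neighbors, even divergent ones.
3. Check whether their knockout coverage reaches background before the neighbor. If it does not, leave normal function unresolved and test a restored terminator first, because a transgene inserted elsewhere cannot replace a missing stop signal.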